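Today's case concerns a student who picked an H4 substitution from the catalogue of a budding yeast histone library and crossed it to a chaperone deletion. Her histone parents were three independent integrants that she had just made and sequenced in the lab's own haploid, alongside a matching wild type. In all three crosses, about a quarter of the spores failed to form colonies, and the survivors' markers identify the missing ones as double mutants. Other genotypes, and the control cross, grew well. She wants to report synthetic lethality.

Can she? Recall when dead spores mislead us. A stock taken straight from a histone library may have become diploid while keeping its markers and its ability to mate. Cross it to a haploid and you get a triploid, whose spores die in large numbers whichever alleles they inherit. A stock may also carry a second mutation that is the real source of its phenotype. With such a parent, we would measure DNA content and remake the allele before believing anything.

But look at where her parents came from. The catalogue supplied only the idea. She put the substitution into a haploid herself, three separate times, and it is very unlikely that all three isolates acquired the same stray mutation. Her tetrads agree, since a triploid would not spare every class except the double mutant.

So we read this cross in the ordinary way. Two unlinked mutations meet in one spore out of four, and those are the spores she is missing. She has nothing to rebuild, and she should report the synthetic lethality.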